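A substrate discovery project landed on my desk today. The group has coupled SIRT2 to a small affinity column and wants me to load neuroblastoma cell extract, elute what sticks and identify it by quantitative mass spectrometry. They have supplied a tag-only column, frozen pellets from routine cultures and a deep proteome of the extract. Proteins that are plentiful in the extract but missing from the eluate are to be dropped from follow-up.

A quick run on those pellets could make us discard the very proteins SIRT2 handles most efficiently. They may have been fully deacylated before freezing, and products often bind an enzyme less well than substrates. Their abundance in the proteome doesn't tell me their acylation state. Nor can I rescue them by thawing into inhibitor, which only protects whatever remains.

So I need fresh cultures. Half will receive 10 mM nicotinamide for the final 24 hours of growth, and half will receive vehicle. I'll pass each cold extract over both kinds of column, adding no NAD⁺, and measure inputs as well as eluates. For each protein enriched over the tag control, I'll calculate (treated eluate/treated input) ÷ (vehicle eluate/vehicle input). Reproducible values above one, or capture only after treatment, will earn follow-up.

There is little evidence on how widely this helps, so I'll first check viability and the acylation of a likely substrate, probing several acyl groups. Nicotinamide inhibits other sirtuins too, which means every hit remains a candidate until purified SIRT2 deacylates it.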